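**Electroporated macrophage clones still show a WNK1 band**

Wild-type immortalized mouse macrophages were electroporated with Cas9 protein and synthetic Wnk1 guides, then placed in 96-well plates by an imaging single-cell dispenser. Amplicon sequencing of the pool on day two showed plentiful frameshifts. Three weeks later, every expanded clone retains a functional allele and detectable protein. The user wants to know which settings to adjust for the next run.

This pattern arises when editing succeeds but fully disrupted cells drop out during expansion. WNK1 normally limits the ion depletion that triggers NLRP3, so cells with both copies destroyed are thought to undergo pyroptosis. The pressure comes from the genotype, and changing the pulse or dispensing more gently would not relieve it.

**Fix:** Keep the settings and replace the cells with an NLRP3-, ASC- or caspase-1-deficient line. RIPK1 deficiency will not do. If you make the new parent yourself, show that its IL-1β response to LPS and nigericin is gone before targeting Wnk1. Sequence and blot about three dozen clones, and keep unedited siblings as controls. Budget for one null per five clones, although the yield may differ with electroporation.

**If the assay needs the pathway:** Induce deletion in an already expanded floxed Wnk1 CreERT2 culture with 48 hours of 4-hydroxytamoxifen, and assay the bulk population promptly.

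**Check:** The proposed cell death has not been directly confirmed. Edit both parents together and follow whether frameshift alleles decline mainly in the wild-type pool.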